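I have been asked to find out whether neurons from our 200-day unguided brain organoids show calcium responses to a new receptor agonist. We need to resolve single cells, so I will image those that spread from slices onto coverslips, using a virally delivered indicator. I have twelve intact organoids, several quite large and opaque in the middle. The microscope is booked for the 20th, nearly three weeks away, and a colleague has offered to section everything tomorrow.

I can't record anything unless the slices attach, and cutting tomorrow would leave them floating for about two weeks. Even a few days can spoil attachment. Perhaps the cut face heals over, although that is untested. Early cutting would help the cores, but dead centres tend to fall out and leave rings that sprout. I'll accept the necrosis and ask my colleague for the 15th, so that cutting and plating happen together.

1. On the 13th, 48 hours ahead, I'll add virus to whole organoids, favouring the smaller ones. That reaches cells near the rim without making any slices wait. A few organoids will stay in reserve.
2. On the 14th, I'll leave the coverslips in 0.1 mg/mL poly-D-lysine overnight.
3. On the 15th, I'll rinse and dry them, coat them for one hour at 37°C with equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV, and rinse with saline.
4. That morning, I'll embed the organoids in 3% low-melt agarose and section them at 200–250 µm in ice-cold buffered saline.
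5. The slices get 1–3 hours in the incubator and no longer. This is the step I must protect, so I'm keeping the afternoon clear.
6. I'll pick slices with healthy rims, holes included, position them with a wide-bore tip, and add medium gently.
7. On the 17th, I'll refresh the medium and see whether they stay put. If any drift, I'll review the time since cutting before altering the coating.
8. Around the 19th, I'll look for emerging cells and processes. After recording on the 20th, I'll stain the cultures so that I don't count astrocytes as responding neurons.

The evidence for this schedule is qualitative, with no known cutoff. If we ever need to cut ahead, I'll first plate delayed and same-day slices from one batch and count how many hold.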